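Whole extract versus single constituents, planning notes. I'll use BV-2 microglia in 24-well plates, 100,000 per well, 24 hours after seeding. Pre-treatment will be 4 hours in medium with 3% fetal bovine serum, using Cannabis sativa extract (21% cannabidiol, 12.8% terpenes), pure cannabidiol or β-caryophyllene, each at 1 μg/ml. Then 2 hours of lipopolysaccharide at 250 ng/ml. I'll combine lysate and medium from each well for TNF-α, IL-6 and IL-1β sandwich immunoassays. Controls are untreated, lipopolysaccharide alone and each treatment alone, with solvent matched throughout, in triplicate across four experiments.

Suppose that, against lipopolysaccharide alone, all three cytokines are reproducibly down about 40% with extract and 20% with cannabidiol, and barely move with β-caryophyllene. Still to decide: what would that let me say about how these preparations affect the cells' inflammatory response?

Following the cytokines from synthesis to assay, pooling lysate and medium captures both retained and released protein, so a simple block in secretion would not explain the fall. That suits a two-hour challenge, when much is still inside the cells. The IL-1β will be mostly intracellular precursor, since lipopolysaccharide alone triggers little processing this early. Its signal therefore depends on how your assay recognises pro-IL-1β and says little about inflammasome activity or mature cytokine release.

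Fewer functioning cells would also lower all three cytokines together. To explain the extract result, though, you would need to lose about 40% of them within six hours. That is unlikely at 1 μg/ml, which supplies only about 0.7 μM cannabidiol, against 3.2 μM in the pure treatment. A parallel viability measurement with lipopolysaccharide present would check this, since treatment-only cytokine readings near baseline cannot.

The compounds can go missing too. β-Caryophyllene is volatile and very hydrophobic, so air, plastic and serum could take a substantial share during pre-treatment. This limits what its null result means. Cannabidiol also binds serum and plastic, but the extract contains about a fifth as much, so its availability would have to be roughly fivefold higher just to match the pure compound's exposure. Such a difference is unlikely in the same medium.

With viability intact, you could say that the extract reduces early lipopolysaccharide-induced accumulation of total TNF-α, IL-6 and IL-1β protein, about twice as much as an equal mass of cannabidiol, while β-caryophyllene has little effect as applied. This supports an anti-inflammatory effect, most likely through reduced production, and suggests that other extract constituents contribute. It does not establish synergy or identify terpenes as the cause. For that, compare dose responses for the extract, cannabidiol at matched content, including 0.21 μg/ml, and the other constituents alone and recombined.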